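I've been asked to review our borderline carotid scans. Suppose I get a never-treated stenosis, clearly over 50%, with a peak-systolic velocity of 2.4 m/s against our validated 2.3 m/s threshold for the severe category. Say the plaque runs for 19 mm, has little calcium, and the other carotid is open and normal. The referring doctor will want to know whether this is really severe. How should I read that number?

That is a long plaque for a reading so near the threshold. I might expect its resistance to slow the jet, yet long carotid stenoses can read slightly faster and look tighter than they are. Whether length itself does this is unsettled, and results differ between labs. Before discounting anything, I'd need our independently imaged cases to show that velocity rises with length at equal area, and that correcting improves grading in held-out patients. An untested downgrade could deny needed treatment. I'll report severe by our criteria, note the 19 mm, and request confirmatory imaging.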